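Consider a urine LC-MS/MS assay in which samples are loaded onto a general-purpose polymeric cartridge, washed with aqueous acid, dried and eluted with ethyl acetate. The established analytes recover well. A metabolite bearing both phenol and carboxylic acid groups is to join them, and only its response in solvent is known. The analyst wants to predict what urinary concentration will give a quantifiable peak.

A urinary concentration C, concentrated F-fold, would ideally give area kFC, where k is the solvent calibration slope. Extraction delivers a fraction R, and the matrix scales ionization by M. Matched spikes therefore give these blank-corrected areas:

- A solvent standard gives S = kFC.
- An extract spiked afterwards gives P = kFCM.
- Urine spiked beforehand gives B = kFCMR.

Hence R = B/P and M = P/S, and reaching a required area A takes C = A/(kFRM).

Nothing here allows R to be borrowed from other analytes. With these solvents, a phenolic acid can have R near 0.1 on Oasis HLB yet near 1 on Bond Elut Plexa, while a polar neutral can show the opposite. These magnitudes rest on little evidence, and acidity alone does not predict them.

Consequently, measure B and P in triplicate, with blanks, for the entire panel in pooled urine on at least two sorbent chemistries. Real samples fix C, so remedy a small R through the sorbent or eluent. Then measure M in dilute and concentrated urines and calculate spike levels.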